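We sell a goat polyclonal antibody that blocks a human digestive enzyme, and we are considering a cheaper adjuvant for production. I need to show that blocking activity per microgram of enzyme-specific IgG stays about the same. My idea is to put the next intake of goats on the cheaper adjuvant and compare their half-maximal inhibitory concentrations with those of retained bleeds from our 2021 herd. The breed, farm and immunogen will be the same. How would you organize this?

Split the incoming goats at random among the cheaper adjuvant, your existing regimen and negative controls. Using the 2021 bleeds as the reference would entangle adjuvant with herd, so a worse product could look unchanged.

The warning comes from rabbits given a viral-vectored malaria vaccine, where potency per microgram can vary two- to threefold between cohorts despite reanalysis of the older serum. Support is limited, the cause is unidentified, and goats given protein remain an open question. Don't rely on breed and farm to protect you.

Decide what loss you could tolerate, and size the groups from that and the between-goat spread of log IC50. Bleed all animals equally long after their final dose. Measure specific IgG and inhibition together on balanced plates, obtaining one IC50 per goat.

Include the retained bleeds separately. Their original values check assay stability, while comparison with the new existing-regimen goats can reveal a herd shift, though a small trial may miss it.

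A nonsignificant difference won't demonstrate equivalence. Switch only if the confidence interval for the concurrent IC50 ratio excludes an unacceptable loss and specific IgG yield is adequate.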